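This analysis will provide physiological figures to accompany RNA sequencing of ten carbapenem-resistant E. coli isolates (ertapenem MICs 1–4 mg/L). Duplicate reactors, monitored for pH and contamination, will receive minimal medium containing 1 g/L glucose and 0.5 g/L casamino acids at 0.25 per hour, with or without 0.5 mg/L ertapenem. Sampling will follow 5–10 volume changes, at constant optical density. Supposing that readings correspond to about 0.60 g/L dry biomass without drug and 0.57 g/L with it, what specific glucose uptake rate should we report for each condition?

Your uptake rate comes from a steady-state balance: dilution rate multiplied by the glucose consumed, divided by biomass. The measurement itself responds only to turbidity, so we are assuming that nearly all the feed glucose is used and that the conversion to dry mass holds.

Could the treated cultures be leaving glucose behind? At 0.25 per hour, E. coli in this medium is well below its usual maximum growth rate, and residual glucose should be a few milligrams per litre or less. If the drug had slowed growth enough to end carbon limitation, you would see substantially lower biomass or progressive washout. Instead, density is constant and only 5% lower. Even attributing the whole 0.03 g/L deficit to unused glucose, at a rough yield of 0.45 g/g, leaves only about 0.07 g/L unconsumed. That could erase the small difference between conditions, but would barely alter the size of either rate.

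Could the casamino acids be hiding poor glucose use? They contribute biomass, which explains why 0.60 g per gram of glucose exceeds the usual yield on glucose alone. However, by themselves they would support only roughly 0.2–0.25 g/L, so your densities require most of the glucose to be consumed. They do not belong in the numerator of a glucose uptake rate. Drug-induced shape changes could also shift the OD conversion somewhat, which again matters mainly for interpreting the 5% gap.

Report 0.25 × 1/0.60 = 0.42 g glucose per gram dry weight per hour without drug, and 0.25 × 1/0.57 = 0.44 with ertapenem. These are about 2.3 and 2.4 mmol per gram per hour, respectively. State that residual glucose was assumed negligible, and describe the rates as very similar.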